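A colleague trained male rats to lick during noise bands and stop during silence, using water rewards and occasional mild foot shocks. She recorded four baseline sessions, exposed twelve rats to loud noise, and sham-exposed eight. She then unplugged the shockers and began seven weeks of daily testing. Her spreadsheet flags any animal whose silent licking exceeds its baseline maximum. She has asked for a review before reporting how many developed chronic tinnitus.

The flags cannot establish that number. Without shock, suppression weakens, and even shams can exceed baseline from the first test. Judging rats against time-matched shams supports two or three widely spaced shock-free sessions, but should not be trusted to rescue a daily series.

Repeat the experiment with the final training schedule and current unchanged after exposure, including for shams. Use the lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA. Spare the first two seconds of silence and punish at most half of silent licks, with limits of two shocks per preceding band and ten per session. Such limited punishment holds controls steady while allowing tinnitus-like licking to persist.

Score licks per silent trial by preceding band, excluding lick-free runs that start on a sound trial. Count rats with at least one band consistently above the baseline maximum through weeks five to seven. Verify stable shams, unchanged sound licking, and similar hearing thresholds in positives and negatives. Relearning could still explain some recovery, and the behavior is not independent proof of tinnitus.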